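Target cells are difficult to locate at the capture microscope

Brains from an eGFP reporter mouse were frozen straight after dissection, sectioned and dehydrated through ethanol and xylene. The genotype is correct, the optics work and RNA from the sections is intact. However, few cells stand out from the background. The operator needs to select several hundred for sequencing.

Plain freezing is the likely cause. Resist adding paraformaldehyde, which compromises RNA yield and integrity. Prepare new, unfixed brains with sucrose, as this remedy does not apply to those already frozen. Perfuse 20 ml of phosphate-buffered saline, then 20 ml of buffered 20% sucrose. Immerse overnight in refrigerated, buffered 30% sucrose before freezing in −40 °C isopentane. Bright cells should now stand out after dehydration, with RNA integrity numbers above 8 achievable. Validation is narrow, so test one dried slide for signal and RNA quality, especially with dimmer reporters.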